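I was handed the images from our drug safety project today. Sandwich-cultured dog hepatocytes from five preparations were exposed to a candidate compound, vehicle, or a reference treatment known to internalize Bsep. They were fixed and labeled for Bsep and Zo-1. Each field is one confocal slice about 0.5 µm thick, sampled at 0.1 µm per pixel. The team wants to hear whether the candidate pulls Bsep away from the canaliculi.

My first instinct, like anyone's, is to mask each canaliculus and calculate its share of the Bsep. But what is inside that mask? One slice might graze a carpet of microvilli, while another passes through open fluid. The second would look depleted with every pump still in place. Dividing center brightness by cytoplasm has the same weakness, and either score could make an active compound look harmless.

I need a place where I know membrane is in focus, and a pair of equally bright Zo-1 peaks gives me that. So my main decision is to measure Bsep on those peaks and ignore the center.

I'll take profiles 8 µm long and 0.3 µm wide at right angles to straight, unbranched canaliculi. With Bsep hidden, I'll require flat Zo-1 tails, peak heights within 15%, and a dip below 20% of the weaker peak. I'll start with separations of 0.8–2.5 µm and adjust for the widths in these cultures. Most candidates may fail. Giving symmetry and dip depth equal weight, I'll keep the best 20–30 per image, if that many qualify.

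Then I'll add up Bsep from both sides in three zones. M covers 0.5 µm centered on each junction, N covers the following 0.5 µm outward, and F covers 1 µm deeper in the cell. A few longer lines will show me where the signal plateaus. My score is M/(N + F), and internalization should push it down. The five preparations are my replicates.

I can't assume that a measure established in rat tissue carries over to cultured dog cells, and the lumen explanation is plausible but untested. Before judging the candidate, I need a symmetric double peak in the averaged Zo-1 trace, agreement among vehicle wells, and a lower score with the reference treatment. I'll report whole-profile variance alongside it. If the junctions don't resolve into two peaks, I can't use this score.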